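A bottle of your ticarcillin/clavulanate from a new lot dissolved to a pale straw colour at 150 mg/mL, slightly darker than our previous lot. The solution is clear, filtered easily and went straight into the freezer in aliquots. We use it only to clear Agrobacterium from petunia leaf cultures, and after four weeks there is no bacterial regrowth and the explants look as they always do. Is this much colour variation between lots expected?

Yes, that much variation is normal. Ticarcillin/clavulanate solutions range from nearly colourless to pale yellow, and small differences between lots show readily at 150 mg/mL. With a clear solution, healthy explants and no regrowth after four weeks, you can keep using it at your usual dose.

Store the aliquots at minus 20 °C, or minus 80 °C if keeping them for months, and avoid refreezing, since clavulanate is the less stable component. Add it once the medium has cooled to about 50 °C, and use refrigerated plates within a couple of weeks.

Replace a stock if it turns dark amber or brown, stays cloudy after thawing or stops controlling Agrobacterium. If that happens with a freshly made solution, send us the lot number and a photograph.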